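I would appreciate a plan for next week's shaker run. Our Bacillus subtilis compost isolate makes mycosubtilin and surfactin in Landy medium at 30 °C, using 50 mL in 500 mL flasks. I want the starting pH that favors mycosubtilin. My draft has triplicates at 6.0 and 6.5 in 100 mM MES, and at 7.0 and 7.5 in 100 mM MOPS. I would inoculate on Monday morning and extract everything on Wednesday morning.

The biggest improvement is to run all four settings in MOPS. MES holds an acidic pH a little better, but at 100 mM it can cost you most of your mycosubtilin and surfactin. Your draft could therefore reject the very pH you want.

Add 20.9 g/L MOPS free acid, adjust each complete medium at 30 °C, and sterilize by filtration. Include unbuffered flasks. Expect the 6.0 cultures to acidify most, because MOPS has only about a quarter of the capacity there that it has at 7.0. Maintaining 6.0 would take a titrated reactor.

Replace Wednesday's extraction with morning and evening measurements of pH, biomass and both products until at least Thursday, continuing while titers rise. Surfactin may barely have started by Wednesday, whereas mycosubtilin can disappear gradually after growth stops. Pick the pH and harvest time as a pair, weighing titer, specific productivity and product ratio alongside the pH curves.

Treat 6.5 as a promising candidate only. Support for the MES effect is limited, and you can check your isolate by adding MES flasks at 6.5.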